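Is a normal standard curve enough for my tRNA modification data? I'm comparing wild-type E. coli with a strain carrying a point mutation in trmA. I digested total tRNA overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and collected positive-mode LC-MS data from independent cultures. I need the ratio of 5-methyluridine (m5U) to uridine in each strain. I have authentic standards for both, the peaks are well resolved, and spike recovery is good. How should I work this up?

Yes, ordinary standard curves are appropriate here.

With that enzyme mixture, the time to hesitate is when the target is mnm5s2U or one of its seleno or geranyl relatives. Those hypermodified wobble uridines can persist in a dinucleotide or emerge as an unidentified product 154 Da heavier, near m/z 458.1 for protonated mnm5s2U. All three forms then need counting, even if the dinucleotide is faint and spikes recover well. The evidence is qualitative and from a single laboratory, but the product was not seen for ordinary modified or canonical nucleosides.

You are measuring m5U, which is a simple methylated nucleoside outside that group, and your reference is uridine. You can follow the usual workup.

1. Extract protonated m5U at m/z 259.092 and uridine at 245.077. Match their retention times to the standards, taking care to distinguish uridine from pseudouridine, which has the same mass.

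2. Inspect your digestion blank for background at those positions, and integrate samples and standards with the same settings.

3. Fit a separate calibration line for each compound, since they ionize differently. Make sure every sample falls within the linear range, and dilute and reinject any that exceed it. Uridine is the more likely to do so.

4. Convert areas to molar concentrations by subtracting the intercept and dividing by the slope, then account for any dilution.

5. Divide the m5U concentration by the uridine concentration within each digest. This cancels differences in how much tRNA you loaded.

6. Report the mean ratio and its spread for each strain, treating independent cultures as your replicates. Average any repeat injections of one digest first.

You need no additional product ions or correction factor. If the mutant's ratio is reproducibly lower, you can read that as less m5U in its tRNA.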